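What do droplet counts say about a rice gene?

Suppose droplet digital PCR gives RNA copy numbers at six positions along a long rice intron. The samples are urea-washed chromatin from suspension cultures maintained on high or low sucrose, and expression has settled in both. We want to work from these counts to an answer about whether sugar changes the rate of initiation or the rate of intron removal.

Abundance equals initiation rate F times lifetime. Position x, in length L, waits (L − x)/v for elongation, 1/ks for splicing and x/kd for 5'-to-3' lariat degradation. With retained fraction f:

S(x) = F[(L − x)/v + 1/ks + fx/kd]

The slope vanishes when f/kd = 1/v, so faster splicing mimics reduced initiation. This requires slow degradation, unlikely in typical long mammalian introns.

Therefore count total RNA too (f = 1), and fit both profiles, estimating chromatin's f. Check the calibrated total control first: a decline implies kd > v, so a treated/control total ratio rising with x indicates slower splicing.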